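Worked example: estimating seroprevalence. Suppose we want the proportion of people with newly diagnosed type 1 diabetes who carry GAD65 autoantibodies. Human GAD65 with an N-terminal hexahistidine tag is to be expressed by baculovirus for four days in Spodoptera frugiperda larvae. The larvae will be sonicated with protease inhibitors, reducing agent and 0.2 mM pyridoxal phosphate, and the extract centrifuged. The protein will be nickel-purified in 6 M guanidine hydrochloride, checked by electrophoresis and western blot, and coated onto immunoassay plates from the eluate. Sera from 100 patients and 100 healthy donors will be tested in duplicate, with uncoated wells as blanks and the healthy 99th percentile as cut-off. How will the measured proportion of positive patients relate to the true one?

I first need to ask whether the antigen on the plate resembles the one that patients' antibodies recognise. In type 1 diabetes, GAD65 autoantibodies bind predominantly conformational epitopes in the middle and C-terminal domains. Insect expression and pyridoxal phosphate should give folded enzyme, but 6 M guanidine then unfolds it, and there is no refolding step. Dilution during coating is unlikely to restore much of a large, aggregation-prone dimer, and direct adsorption to plastic distorts it further. Electrophoresis and western blotting would still look excellent, since neither needs native protein.

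Would the healthy cut-off cancel this error? It would not, because unfolding removes the specific signal from patients while leaving the background in both groups. Uncoated wells only correct for binding to the plate. Antibodies to linear GAD65 epitopes are typical of stiff-person syndrome, but occur in only a minority of people with diabetes.

Residual insect proteins could add some false positives, but these should affect both groups similarly. They would mainly raise the cut-off, and could not make up for losing most true positives.

I therefore expect a severe underestimate. Roughly 70–80% of newly diagnosed patients typically carry these antibodies, whereas this assay would probably detect only a small minority, perhaps little above the healthy rate. I would purify the protein under native conditions with pyridoxal phosphate, use a bridging ELISA or a liquid-phase binding assay, and confirm recognition with known positive diabetes sera before estimating prevalence.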